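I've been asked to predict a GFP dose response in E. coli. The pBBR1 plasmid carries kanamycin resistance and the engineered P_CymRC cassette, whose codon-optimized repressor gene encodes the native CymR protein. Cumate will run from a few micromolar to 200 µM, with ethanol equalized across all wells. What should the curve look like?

Ethanol could affect growth, but every well gets the same amount, so it won't masquerade as a dose effect.

The word "engineered" gives me more pause, since regulators altered to respond readily can also repress less firmly. This cassette usually comes with CymR^AM, whose S110G and A171V substitutions lift the baseline and squeeze the useful dose range.

But that effect needs the altered protein. Codon optimization leaves amino acids unchanged, and my gene encodes native CymR, so Ser110 and Ala171 are already there. I have the combination that leaks less than either the evolved or the canonical circuit on this backbone.

I'll predict low, though not necessarily zero, uninduced fluorescence, followed by a graded rise. I'll use the plasmid as supplied, divide blank-corrected fluorescence by blank-corrected OD600, and extend the series if it hasn't plateaued.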